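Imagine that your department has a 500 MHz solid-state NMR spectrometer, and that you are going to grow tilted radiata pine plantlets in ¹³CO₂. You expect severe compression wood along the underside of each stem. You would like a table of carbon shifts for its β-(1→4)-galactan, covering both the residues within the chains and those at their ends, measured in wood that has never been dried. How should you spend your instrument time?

Many of you would choose INADEQUATE and walk from carbon to carbon. But in this wood, at 600 MHz and room temperature, that distinguishes only about two of each galactose residue's six carbons, with either direct or cross polarisation. Keeping the wood wet does not rescue it. What works there is spin diffusion followed by subtraction, which uncovers all the shifts of both residue types. Our magnet is different, so take that as your starting point and check the pattern you obtain.

First, when you harvest, also keep the opposite wood, from the upper side of the stem. This is the step to remember, because it gives you a background with plenty of cellulose and much less galactan.

Second, record a two-dimensional carbon–carbon spectrum of each tissue by cross-polarisation proton-driven spin diffusion. Use 30 ms mixing, a 1 ms ramped contact, a 2 s recycle delay, 12 kHz spinning and roughly 7 ms of indirect acquisition. Apply 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one. Treat both samples identically, or your changes will turn up in the answer.

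Third, pull out slices at the galactose C4 positions. Those are 78.5 ppm for 4-linked residues and 69.5 ppm for chain ends. At each, calculate the compression slice minus k times the opposite slice, beginning with the k that equalises cellulose C4 at 89 ppm.

Fourth, move k up and down. Believe only a whole galactose pattern whose peaks hold their positions. For the backbone, look for C1 near 105 ppm, C2, C3 and C5 around 72–75 ppm, and C6 near 62 ppm. Expect broad lines.

Finally, resist turning areas into amounts. Cross polarisation favours rigid material, and your background has some galactan of its own and differs in other polymers. So book time for two samples, and build your table from the peak positions that survive changes in k.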